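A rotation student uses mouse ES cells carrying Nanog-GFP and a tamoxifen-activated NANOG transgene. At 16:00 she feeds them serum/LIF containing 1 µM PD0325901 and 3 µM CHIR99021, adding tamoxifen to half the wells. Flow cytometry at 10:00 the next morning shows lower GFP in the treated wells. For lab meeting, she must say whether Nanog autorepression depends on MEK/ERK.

**What is the usual interpretation, and why does it fail?**

Repression in 2i is taken to mean independence. However, CHIR lets phosphorylated ERK return after roughly 8 hours, around midnight here.

**Which experiment answers her question?**

She should adapt cells to PD alone in serum/LIF for two passages, then repeat beside 2i in biological triplicate, confirming induction. Repression is 1 − (induced/uninduced), using background-subtracted GFP medians.

**What should she expect?**

PD alone should keep ERK suppressed and abolish repression, indicating dependence. Findings elsewhere are mixed, so she should blot phosphorylated ERK in both media across all 18 hours.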